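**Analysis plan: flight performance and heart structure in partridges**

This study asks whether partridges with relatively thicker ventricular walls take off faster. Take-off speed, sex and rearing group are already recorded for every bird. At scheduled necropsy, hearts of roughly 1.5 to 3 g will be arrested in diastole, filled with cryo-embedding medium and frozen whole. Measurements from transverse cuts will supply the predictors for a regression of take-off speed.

The regression requires intact walls, so fill volume is the main preparation decision. Even one predicted stroke volume can rupture the right free wall during freezing, probably because the watery medium expands while the tissue becomes rigid. End-diastolic volume is about three times the amount needed. Either choice could cost us specimens that looked undamaged when injected.

1. We will weigh each heart and predict stroke volume in millilitres as 0.175 × M^1.05, where M is heart mass in grams.
2. Each ventricle will receive half that prediction, which is about 0.13 mL for a 1.5 g heart and 0.28 mL for a 3 g heart. Any surplus will be withdrawn before freezing.
3. Because this fraction has only preliminary support, we will first freeze and section a few spare hearts, inspecting them for right wall splits and escaped medium. Tears will prompt a smaller fraction. Collapsed cavities will prompt a leak check before any increase. One fraction will then apply to all groups.
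4. Hearts will be aligned on their long axes before freezing, since slanted cuts inflate thickness.
5. We will cut transversely in 500 micrometre steps and take calibrated photographs directly on the specimen holder.
6. Moving toward the apex, we will select the last two consecutive sections showing the muscular right atrioventricular valve. Ten measurements spread along each free wall will be averaged in each section. Torn specimens will be excluded and counted by group.
7. Each mean will be divided by its section's equivalent diameter, 2 × √(A/π), where A is total section area. The two sections will then be averaged.

Take-off speed will be regressed on each ventricle's relative thickness, adjusting for sex and rearing group. Conclusions will concern standardized thickness, which may differ from end-diastolic thickness in life.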